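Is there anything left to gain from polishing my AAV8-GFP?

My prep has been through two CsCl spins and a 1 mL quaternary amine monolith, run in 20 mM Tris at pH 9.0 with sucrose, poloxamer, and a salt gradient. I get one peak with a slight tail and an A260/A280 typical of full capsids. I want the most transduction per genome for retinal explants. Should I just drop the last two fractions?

Change the buffers first by putting 10 mM MgCl₂ in both. Although usually regarded as a stabilizer, magnesium determines what this column separates. Without it, a later-eluting class of full capsids sits largely underneath your peak, where tail trimming cannot remove it cleanly. The customary 2 mM is unverified for AAV8.

These particles differ chiefly in displaying the negatively charged N-terminal region of VP1, and they are barely more deamidated. Their genome and density are normal, so neither your spins nor your absorbance ratio would flag them.

Dilute the sample in magnesium-free starting buffer to keep conductivity low, but equilibrate and wash with magnesium present. Run a linear gradient to about 250 mM NaCl, then strip. Keep the main full peak, reject the one after it by position, and neutralize straight away.

Expect a small gain. Even if a sixth of your genomes were in completely inactive late particles, removing them would give only 1.2-fold. Support for their lower potency is weak and may not extend to retina, so test both fractions at several equal genome doses.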